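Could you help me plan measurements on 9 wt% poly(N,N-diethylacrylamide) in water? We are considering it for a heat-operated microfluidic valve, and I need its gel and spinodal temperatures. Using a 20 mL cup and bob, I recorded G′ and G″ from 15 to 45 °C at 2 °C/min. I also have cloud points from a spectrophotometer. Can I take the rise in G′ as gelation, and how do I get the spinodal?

Settle the heating rate first, since every ramp temperature depends on it. You might expect a hurried run to read high, yet in this geometry it can read low, possibly because the sensor heats later than the solution. That cause is unconfirmed and reports from other labs are mixed, so test your own fixture.

1. Run 0.2, 0.5, 1 and 2 °C/min at 5 rad/s and small strain. Plot the G′ onset against rate and work only on the slow plateau. Check the offset with an immersed thermocouple. Do not borrow a correction from turbidity, which can shift the opposite way.

2. Reload each time, or allow a long cold hold, because leftover associations disperse slowly.

3. At an accepted rate, verify that the onset stays put between 1 and 30 rad/s.

4. Record it as a pre-gel onset. It can precede gelation by a few degrees and the spinodal by more. Remeasure it if you change concentration, since more polymer tends to lower it.

5. Run isothermal frequency sweeps. The gel point is where tan δ = G″/G′ does not vary with frequency. There, calculate n = 2δ/π, with δ in radians. On slow ramps, locate gelation where G′/cos(nπ/2) meets G″/sin(nπ/2). The plain crossover is equivalent only for n = 0.5, and can be several degrees too warm when n is much larger.

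6. Check that gelation comes before clouding, because this step's fitting window requires that order. Plot [G″²/(G′T)]^(2/3) against 1/T, with T in kelvin. Fit only the last straight section between the gel and cloud points, as cluster growth alters the earlier slope. Extend the line to zero and take the reciprocal of that 1/T value as the spinodal.

7. Compare this estimate with the local minimum in G″, which fast heating can erase. They should lie close together, although scattering may give a value a degree or two lower.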